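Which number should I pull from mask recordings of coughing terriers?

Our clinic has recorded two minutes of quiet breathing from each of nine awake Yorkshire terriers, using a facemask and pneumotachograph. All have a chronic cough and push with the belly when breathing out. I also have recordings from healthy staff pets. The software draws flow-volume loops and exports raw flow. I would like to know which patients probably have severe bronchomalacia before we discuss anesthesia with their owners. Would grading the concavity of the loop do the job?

Best answer: Export the raw flow and work against time, because concavity can look normal in badly affected dogs. They tend to dump most of the breath at once, then trickle out the rest. The trickle can last roughly three quarters of expiration, yet it moves so little air that the loop squeezes it into one corner.

Check your zero and pick five to ten steady breaths. Let each expiration run until sustained inspiration begins, ignoring noisy zero crossings, and call its duration Te.

On a flow-time plot, find where flow drops below 25% of its expiratory peak after that peak. The time remaining, divided by Te, is the low-flow fraction. Next, plot the volume still to be exhaled against time and calculate 100 × area under that curve / (tidal volume × Te).

Flag terriers whose median fraction exceeds 0.14 or whose median area is 31% or less, once you have excluded leaks and resting pauses. These cutoffs rest on thin evidence, so check them against blinded bronchoscopy in your own coughing patients. An unflagged dog may still have collapse.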